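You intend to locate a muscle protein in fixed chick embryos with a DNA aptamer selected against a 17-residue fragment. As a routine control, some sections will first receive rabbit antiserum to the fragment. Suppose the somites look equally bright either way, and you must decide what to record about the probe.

Recording "nonspecific" could condemn a true binder. With a short PTEN peptide, polyclonal antibodies can leave space for an aptamer, and yours deserves the same check. Capture your fragment on protein A beads bearing the antiserum's antibodies, wash, add aptamer, and wash again. Measure retained DNA by real-time PCR against fragment-free and pre-immune controls. Enrichment over both means that failed blocking does not disqualify it. Keep the probe, and assess the somite signal by recombinant protein competition and pull-down, giving greater weight to knockout tissue where available.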